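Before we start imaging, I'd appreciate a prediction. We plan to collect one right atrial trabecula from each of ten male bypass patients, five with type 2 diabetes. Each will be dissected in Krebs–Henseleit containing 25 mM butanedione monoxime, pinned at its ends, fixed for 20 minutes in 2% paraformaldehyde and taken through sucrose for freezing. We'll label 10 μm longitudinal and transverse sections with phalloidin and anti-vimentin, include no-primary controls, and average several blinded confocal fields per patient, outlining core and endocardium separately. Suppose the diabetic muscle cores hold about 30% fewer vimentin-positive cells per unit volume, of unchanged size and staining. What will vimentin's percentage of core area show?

Reading volume from area began with polished rock faces, and it relies on a representative plane, a thin section and a recognizable component. It doesn't require randomly oriented structures, so the alignment of cells in a trabecula is no obstacle. With cell size and staining unchanged, 30% fewer cells per volume means 30% less labelled volume, provided your tissue meets those conditions.

Hand selection and pinning could give the groups different diameters or stretch. A thin trabecula has proportionally more vimentin-rich endocardium, which could seriously distort a whole-section measurement, but you are outlining the core separately. Stretch lengthens and narrows muscle at nearly constant volume, changing the shapes and numbers of profiles while leaving their area fraction about the same. Butanedione monoxime also limits contracture. To erase the difference, handling would have to raise the labelled fraction by about 43% in the diabetic cores alone, which is implausible with a shared protocol.

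Your optical sections also have a finite thickness, so fine processes will look larger than they are. This inflates the absolute percentage, but cells of the same size and brightness are inflated by about the same factor in both groups. Overlap between sparse profiles should compress the difference only slightly, as long as you use single planes and consistent thresholds.

Vimentin's percentage of core area should therefore be about 30% lower in relative terms in the diabetic group, in both longitudinal and transverse sections. For illustration, 10% in controls would become about 7%. Use the whole outlined core as the denominator, and describe the result as less vimentin-positive tissue, since the label includes endothelial cells as well as fibroblasts. Five patients per group may leave a wide interval, but the measurement should track the loss you describe.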